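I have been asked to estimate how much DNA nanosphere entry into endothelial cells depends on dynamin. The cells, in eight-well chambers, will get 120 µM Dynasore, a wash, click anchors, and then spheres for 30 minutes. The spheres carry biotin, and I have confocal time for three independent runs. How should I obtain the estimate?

Any estimate will rest on the difference made by one inhibitor. Such a difference includes everything the compound does to the outcome, and belongs to the named target only if the other contributing processes hold still.

Lake ecologists meet this with BES, which suppresses methane-making microbes but can also stimulate methane production, possibly through photosynthetic bacteria. Their subtraction comes out too small because the two actions oppose each other.

My other process is attachment, which happens after drug exposure and feeds entry. If it weakens, both actions point the same way, and my figure for dynamin will be too large. I couldn't deduce that it does weaken, as a click anchor shouldn't need dynamin. It is simply an unexplained observation, on limited evidence, that endocytosis inhibitor pretreatment lowers surface binding as well as uptake in this system.

So I'll plan on two falling signals and measure each. After fixation, I'll saturate outside biotin with one streptavidin colour, permeabilise, and add a second, which should be nearly absent from unpermeabilised controls. Dividing one by the other won't suffice, since uptake isn't proportional to binding. I'll titrate spheres on vehicle-treated cells, plot internal against surface signal, and report how far the Dynasore cells fall below controls with equal binding.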